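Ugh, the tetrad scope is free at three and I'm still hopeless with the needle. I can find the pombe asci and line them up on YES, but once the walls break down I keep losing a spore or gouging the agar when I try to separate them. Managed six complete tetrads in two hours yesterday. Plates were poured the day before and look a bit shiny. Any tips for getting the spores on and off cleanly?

Your shiny plates are probably too wet, so spores float away in the surface film and you end up digging for them.

1. Dry the plates with lids off in a flow hood for 20 to 30 minutes, until the sheen dulls. Use level plates with 2% agar, ideally three or four days old.
2. Line up asci early enough for the walls to break down, usually three to five hours at 30°C or overnight at about 18 to 20°C. Skip any that haven't opened.
3. Bring the needle in slowly until a dark meniscus ring appears, then stop. Only that liquid contact is needed.
4. To separate spores, keep that contact and tap the bench or manipulator gently.
5. To pick up, touch and withdraw briskly. To deposit, touch down and nudge sideways a little. Retract fully before moving the stage.
6. Count after every move. A missing spore is usually on the needle, so touch down repeatedly on an empty grid position.

If dry plates still gouge, check for a chipped or tilted needle, and ask someone to try it, since a bad one defeats anybody. Spend your first ten minutes moving spare cells around. Six complete tetrads is a respectable start, and speed comes quickly once the surface is right.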